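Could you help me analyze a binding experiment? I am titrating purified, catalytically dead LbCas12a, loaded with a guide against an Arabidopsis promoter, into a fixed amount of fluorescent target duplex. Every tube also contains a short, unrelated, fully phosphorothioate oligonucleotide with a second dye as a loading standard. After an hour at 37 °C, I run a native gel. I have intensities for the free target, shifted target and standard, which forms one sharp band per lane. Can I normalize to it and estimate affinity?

Yes, you can use your standard as planned.

Such a strand becomes unreliable when it shares a tube with cleavage-competent, target-activated LbCas12a. That enzyme cuts bystander strands even when they carry phosphorothioate or 2′-O-methyl throughout. Complete protection then calls for locked nucleic acid at every position, because partial substitution only slows or repositions the cuts.

Your protein is catalytically dead. The same disabled active site is responsible for both target and bystander cleavage, so binding the promoter cannot start digestion of the standard. You have no reason to order another chemistry.

1. Confirm that no band saturates the detector and that the two dyes do not bleed into each other's channels.
2. Subtract local background from every band, drawing the boxes consistently.
3. Divide the free and shifted intensities by the standard in the same lane. Their normalized sum should be roughly constant. If it falls, look for material stuck in the wells or smeared between bands.
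4. Calculate the bound fraction as shifted/(shifted + free). Loading cancels in this ratio, so the standard mainly helps you account for all the target.
5. Fit bound fraction = A × P/(Kd + P), where P is the concentration of guide-loaded protein and A is the plateau. Use the quadratic binding equation if the target concentration is not well below Kd.
6. Repeat with independent dilutions, including a longer incubation to see whether binding has settled. Report an apparent Kd with its uncertainty, because some protein may be unable to bind and complexes can separate during the run.

Reports on how well modified strands resist the active enzyme are mixed, so check your standard on a denaturing gel if you ever switch to wild-type protein. For this experiment, go ahead with the fit.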